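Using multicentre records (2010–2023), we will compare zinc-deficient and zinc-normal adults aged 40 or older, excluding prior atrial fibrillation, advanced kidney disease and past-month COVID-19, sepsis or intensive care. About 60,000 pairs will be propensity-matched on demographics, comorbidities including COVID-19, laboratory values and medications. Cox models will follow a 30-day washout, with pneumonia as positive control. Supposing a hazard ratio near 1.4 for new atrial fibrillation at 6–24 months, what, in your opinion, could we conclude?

Propensity matching balances recorded characteristics, while the washout removes much of the atrial fibrillation already emerging at testing. Pooling across the pandemic could distort the comparison if deficient patients clustered in years with different diagnosis rates. However, producing 1.4 this way would require roughly a twofold difference in both era representation and diagnosis rate, or more of one to offset less of the other. That is unlikely when both groups come from the same records, COVID-19 history is matched, recent cases are excluded and the window spans 18 months.

We could conclude that zinc deficiency is associated with a roughly 40% higher rate of newly diagnosed atrial fibrillation at 6–24 months. This supports zinc as a risk marker, without establishing causation or benefit from supplements.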